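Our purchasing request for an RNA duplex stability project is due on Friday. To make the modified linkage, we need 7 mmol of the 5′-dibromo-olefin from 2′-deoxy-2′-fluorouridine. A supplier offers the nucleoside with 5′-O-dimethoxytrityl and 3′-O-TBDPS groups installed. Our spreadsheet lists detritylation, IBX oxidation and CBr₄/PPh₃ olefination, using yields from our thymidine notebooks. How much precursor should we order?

The amount to buy is the target divided by the product of the step yields, so one collapsed step ruins the estimate. Your thymidine figures conceal such a step. With its base unprotected, the fluorouridine can give very little olefin, ending instead as polar material that heating will not convert. Reaction between uracil and the aldehyde is the suspected cause, but has not been established.

Budget for a route that benzoylates N3 first. Treat the purchased compound with 1.5 equivalents of benzoyl chloride and 1.8 of diisopropylethylamine in pyridine at room temperature for 3–4 hours. Only afterward should you remove the trityl, oxidize and olefinate.

Roughly 0.65 of the starting material reaches the benzoylated alcohol, and a little over half of that reaches the olefin. Multiplying gives about 0.35, so the precursor required is 7 mmol ÷ 0.35 = 20 mmol.

Order about 25 mmol to cover a margin and a pilot that tests these yields in your hands. When converting the product target to grams, add 104 g/mol for the benzoyl, which stays until the oligonucleotide's final ammonia treatment.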